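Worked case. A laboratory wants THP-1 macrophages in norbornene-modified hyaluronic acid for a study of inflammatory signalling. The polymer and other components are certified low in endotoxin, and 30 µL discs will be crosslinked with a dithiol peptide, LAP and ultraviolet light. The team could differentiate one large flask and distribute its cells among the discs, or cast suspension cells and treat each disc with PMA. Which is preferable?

Endotoxin is the customary concern with a biologically sourced polymer, but the certification addresses it.

The routes differ in which form of the cell is present while the network forms. Because differentiation can change susceptibility to injury, identical chemistry need not give identical survival. In photopolymerized PEG, THP-1 macrophages transferred from plastic can show low viability where monocytes do well. Radicals are the presumed, unconfirmed cause, and this gel also forms through them. The single flask might thus yield discs of dying cells, whose debris would confuse an inflammatory readout.

The second route is the better default, although results in PEG vary by laboratory and hyaluronic acid needs its own test. Cast monocytes at 5 million/mL, culture with 200 nM PMA for 72 hours, and wash at least twice. Prepare a few discs by the first route too, and compare viability on days 1, 3 and 7. Adopt in-gel differentiation once survival is high and CD11b and CD68 resemble those of plastic-grown macrophages.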